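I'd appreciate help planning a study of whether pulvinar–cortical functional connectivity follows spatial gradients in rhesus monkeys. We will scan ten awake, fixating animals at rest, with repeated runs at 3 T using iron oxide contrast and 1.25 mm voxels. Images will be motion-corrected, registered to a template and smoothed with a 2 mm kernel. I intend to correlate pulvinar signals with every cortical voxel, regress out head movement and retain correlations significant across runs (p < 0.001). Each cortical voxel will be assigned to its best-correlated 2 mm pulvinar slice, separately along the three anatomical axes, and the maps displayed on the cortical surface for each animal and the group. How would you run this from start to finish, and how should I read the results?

I start with what iron oxide reports: blood volume, which follows arousal and breathing as well as local activity. Shared fluctuations could pass p < 0.001, and picking a winner then produces a map even without topography. But I would expect that map to be patchy or dominated by the largest, least noisy slice. A common signal does not readily produce an ordered progression.

Could blur produce one? With 2 mm smoothing, signal mixes over a few millimetres, which matters for neighbouring medial temporal and retrosplenial tissue but cannot organise distant cortex.

I would therefore run it as planned. I would correct motion, discard periods of movement or broken fixation, check thalamic registration, smooth, and regress out movement and drift. Then I would correlate each slice's mean signal with cortex, test Fisher-transformed values across runs, and map winners along each axis for each animal and the group, checking that the pattern survives removing ventricular signal and cortex within roughly 5 mm. I would read an orderly progression recurring across animals as a coarse connectivity gradient, and a uniform or patchy map as no gradient resolved. One oblique gradient can appear on several axes, and none establishes direct projections or their direction.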